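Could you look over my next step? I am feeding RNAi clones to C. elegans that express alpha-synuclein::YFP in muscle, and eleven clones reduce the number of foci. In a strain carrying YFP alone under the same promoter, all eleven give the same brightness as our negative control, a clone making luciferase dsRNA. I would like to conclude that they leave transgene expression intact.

First find out whether the luciferase clone dims the worms. One chance match to a worm gene could do so, and your eleven clones would then be dimming them equally. Grow synchronized animals on bacteria making no dsRNA, on the luciferase clone, and on an unrelated control clone. Compare brightness per animal across independent experiments. Close agreement supports your conclusion. If luciferase alone is low, replace it and repeat both the brightness and foci measurements. The evidence for this problem is slight and comes from fly cells, so let your worms settle it.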